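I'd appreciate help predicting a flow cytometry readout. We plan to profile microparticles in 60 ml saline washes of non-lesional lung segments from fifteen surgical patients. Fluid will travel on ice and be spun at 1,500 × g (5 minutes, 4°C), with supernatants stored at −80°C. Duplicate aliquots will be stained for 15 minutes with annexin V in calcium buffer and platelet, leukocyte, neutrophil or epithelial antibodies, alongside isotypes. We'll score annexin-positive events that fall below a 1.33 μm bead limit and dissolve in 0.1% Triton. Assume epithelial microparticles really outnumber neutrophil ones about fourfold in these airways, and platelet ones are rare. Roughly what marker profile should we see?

Microparticles bud from the plasma membrane and carry surface proteins from their parent cell. Many also expose phosphatidylserine, which annexin V binds in the presence of calcium. Your bead limit selects small events, Triton sensitivity separates membrane vesicles from protein aggregates and precipitates, and the antibodies assign an origin. The counts should therefore broadly follow the abundance of each type among vesicles large enough for your cytometer to detect.

Annexin V also binds apoptotic bodies, so could fragments of dying cells skew the profile? They would have to be numerous inside your gate and come disproportionately from one lineage. Apoptotic bodies are mostly about 1–5 μm across, so the spin removes the larger ones and the size gate excludes much of the remainder. You are also sampling non-lesional segments, keeping the fluid cold and removing cells before freezing, which limits fresh debris. Any submicron vesicles shed by dying cells in the airway carry their parent's markers and belong within the usual definition of microparticles. This is very unlikely to overturn a fourfold difference.

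You should see epithelial-positive events clearly exceeding neutrophil-positive events, by roughly four to one, with platelet-positive events at or just above isotype background. For illustration, if 40% of gated events stain for the epithelial marker, expect about 10% for the neutrophil marker. The pan-leukocyte count should be similar to or higher than the neutrophil count, because it also includes vesicles from alveolar macrophages, although your assumptions don't fix its size. The percentages need not total 100%, since the leukocyte and neutrophil categories overlap and some vesicles carry too little antigen to score. Individual ratios will scatter, but the epithelial excess should be clear across fifteen patients.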